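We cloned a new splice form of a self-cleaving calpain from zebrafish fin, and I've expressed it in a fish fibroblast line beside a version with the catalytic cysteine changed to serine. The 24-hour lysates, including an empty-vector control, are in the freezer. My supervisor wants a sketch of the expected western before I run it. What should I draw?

Draw two alternatives, because this splice form is untested. If self-cleavage dominates, the wild type will be fragmented and the mutant largely intact. If fibroblast proteases do most of the cutting, both lanes will have comparable full-length bands and matching fragments. Replacing the cysteine removes only the enzyme's own activity, and splicing may have changed how fast it autolyzes.

To choose between your sketches, divide fragment signal by fragment plus full-length signal in each lane. A fall to zero in the mutant indicates activity-dependent cleavage, no change points to other proteases, and a partial fall suggests both.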